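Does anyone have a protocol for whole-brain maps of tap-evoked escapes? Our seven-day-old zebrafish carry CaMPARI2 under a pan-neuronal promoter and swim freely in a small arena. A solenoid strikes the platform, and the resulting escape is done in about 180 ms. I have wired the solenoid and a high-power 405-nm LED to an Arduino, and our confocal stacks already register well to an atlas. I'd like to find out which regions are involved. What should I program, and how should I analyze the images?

The most important line in your program is the wait between tap and light. **Turn the LED on 750 ms after the tap and leave it on for 250 ms.**

It seems natural to illuminate the moment the escape ends, but convertibility does not simply peak at once and fade. Compared with starting at 250 ms, you can expect very roughly one and a half to two times the enrichment in the most responsive hindbrain regions, with better agreement between fish. The presumed cause is that calcium takes time to accumulate and the protein changes state slowly.

Results from other labs are mixed, so treat 500-750 ms as a starting range. Run about ten fish at each of 250, 500, 750 and 1,000 ms, and judge strength and consistency in regions you list before seeing the images. Repeat this if you move to a slower behavior or another indicator variant.

Then run the experiment as follows.

1. Confirm that your cells of interest are green. Even a pan-neuronal promoter may skip Mauthner cells.
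2. Measure irradiance in the arena. Around 1.1 W/cm², a total exposure of 12.5-25 s is suitable.
3. Loop through about 100 taps, with one pulse each at your chosen delay. Packing the light into a few long pulses adds noise. For a narrower window, use 125-ms pulses at 625 ms, at some cost in fold change.
4. Leave about 45 s between taps, which limits habituation without eliminating it.
5. Tap and illuminate control fish equally, but have the LED switch off just as the solenoid strikes. This matches their general behavioral state, which a light-only group would not.
6. Check that escape rates agree between groups, since the light is visible to them.
7. After registration, compute R = red/green for every region in every fish, and report log2(R / median control R).

Auditory and reticulospinal regions should come out near the top. If they are weak and inconsistent, adjust the wait before increasing the exposure.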